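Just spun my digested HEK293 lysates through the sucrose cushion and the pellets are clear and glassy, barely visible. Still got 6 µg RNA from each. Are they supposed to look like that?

Yes, that's how they should look. Ribosome pellets are clear, glassy and often nearly invisible, and 6 µg of RNA is enough to carry on.

Most of that RNA is rRNA, so expect only a little footprint material at size selection. Run it on a 15% TBE-urea gel and cut by your markers even if you see no distinct band. The usual window is 26 to 34 nt, or 17 to 34 nt if you also want the short footprints. Strong rRNA fragment bands elsewhere in the lane are normal. Add GlycoBlue when you precipitate the eluate, because that pellet will be tiny.

Next time, mark the outward-facing side of each tube before spinning so you know where to resuspend.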